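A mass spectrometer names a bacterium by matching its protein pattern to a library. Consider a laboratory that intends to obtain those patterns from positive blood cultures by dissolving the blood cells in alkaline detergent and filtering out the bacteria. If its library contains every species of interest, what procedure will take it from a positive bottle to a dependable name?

A match requires both a library entry and enough protein from the preparation. Coverage supplies only the first. Brij 97/CAPS lysis and filtration of BacT/ALERT broth serves most species but misses *Cutibacterium acnes* and, in seeded bottles, often *Neisseria meningitidis*. Both identify from colonies, so the backup must bypass that preparation.

Laboratories' results differ, so compare both routes using a few seeded bottles containing blood, relying on colonies wherever only they succeed. Subculture every positive bottle's untreated broth immediately, including anaerobically, with suspected meningococci in a biosafety cabinet. Identify unnamed organisms from those plates.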